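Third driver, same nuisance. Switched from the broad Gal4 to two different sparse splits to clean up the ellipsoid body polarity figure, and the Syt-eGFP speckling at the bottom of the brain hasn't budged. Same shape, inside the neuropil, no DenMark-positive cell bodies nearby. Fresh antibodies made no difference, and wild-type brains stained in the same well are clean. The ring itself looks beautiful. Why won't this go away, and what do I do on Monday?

My best bet is driver-independent expression from the Syt-eGFP insertion. The bottom of the brain is the subesophageal zone, where the combined DenMark, Syt-eGFP reporter can give stray green staining however sparse the driver. The same pattern with three drivers points to what they share, the reporter stock, and clean wild-type brains in the same well argue against antibodies or autofluorescence. The cause isn't settled, but a nearby enhancer could drive one UAS transgene alone, and Syt-eGFP accumulates in terminals, so you needn't see DenMark or cell bodies.

On Monday, dissect reporter flies with no Gal4 and stain and image them at your figure settings. A few mounted unstained may give you the answer that afternoon. Also cross the reporter to your wild type for a control with matching copy number. Meanwhile, don't interpret the speckles as outputs of your neurons.

If the speckles appear without a driver, your ellipsoid body result stands, provided the ring is blank in that control. Show the control alongside it and mention the background in the legend. A stated substack through the ellipsoid body is perfectly legitimate. If you need a clean whole brain, use Syt-eGFP inserted elsewhere or another presynaptic marker such as Brp-short, checking it without a driver first.

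If the reporter alone is clean after staining, the remaining candidate is real expression shared by your drivers, so check for common enhancer fragments and trace the speckles with a membrane marker. I wouldn't try a fourth driver.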